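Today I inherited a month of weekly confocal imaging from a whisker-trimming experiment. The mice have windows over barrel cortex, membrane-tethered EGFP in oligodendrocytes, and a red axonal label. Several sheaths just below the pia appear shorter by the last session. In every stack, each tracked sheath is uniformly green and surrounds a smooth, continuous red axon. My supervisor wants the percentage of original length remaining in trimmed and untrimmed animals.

The red axons are continuous at every session, so I am looking at sheaths changing length on surviving axons. Shrinking myelin in a confocal series makes me pause because of what can happen when an axon disappears. Its sheath may linger as bright islands with barely visible membrane between them, and confocal can miss that membrane and exaggerate the loss. That situation calls for two-photon excitation. Here no axon has been lost, the green signal is uniform, and the sheaths are shallow. Confocal is suitable, and I can get on with the analysis.

First, I will check the pixel size and z-spacing in the files and hide the group labels from myself. I will work with sheaths lying approximately in the plane of the pia, so that projection does not foreshorten them, and I will make sure both ends are in view on every date.

Second, I will trace each one in the earliest stack, using projections about eight slices thick, and save the trace as its baseline.

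Third, I will line up each later stack using nearby cell bodies and other stable features. The sheath's own tips would be poor landmarks, since their movement is what I want to measure.

Fourth, I will retrace the sheath at each week and step through single slices to place its ends. Where an end has drawn back, I will count that as real shortening.

Fifth, I will compute percent remaining as 100 × that week's length / baseline length. Any sheath that has grown will come out above 100, and I will keep those values too.

Finally, I will summarize the values for each mouse, restore the labels, and compare trimmed with untrimmed animals. The existing stacks are enough to answer my supervisor's question.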